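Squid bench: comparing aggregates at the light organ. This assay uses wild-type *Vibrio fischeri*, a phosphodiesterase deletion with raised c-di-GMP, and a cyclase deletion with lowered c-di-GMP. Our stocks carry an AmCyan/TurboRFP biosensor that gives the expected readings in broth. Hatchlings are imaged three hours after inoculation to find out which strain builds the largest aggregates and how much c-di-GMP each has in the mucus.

1. Make a version of each strain carrying only constitutive GFP. A sensor that works in broth can disrupt host aggregation in the strain inducing it most.
2. Inoculate separate hatchlings at matched doses. Take all sizes from GFP animals, because the sensor could reverse the ranking.
3. Compare aggregate area, number and compactness between versions, starting with the phosphodiesterase deletion. Evidence for disruption is limited, so check every strain.
4. Report host c-di-GMP only where the versions agree, because disturbed aggregates give unreliable sensor readings as well as unreliable sizes.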